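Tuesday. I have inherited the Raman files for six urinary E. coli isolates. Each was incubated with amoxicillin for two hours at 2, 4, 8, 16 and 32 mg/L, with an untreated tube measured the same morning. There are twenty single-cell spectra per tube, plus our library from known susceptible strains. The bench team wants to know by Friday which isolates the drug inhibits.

My instinct is to average each tube, but near the inhibitory threshold, amoxicillin can push cells in opposite directions along the same bands while leaving others unchanged. The mean could then look resistant, and no linear boundary would isolate both responding groups.

So I'll subtract the isolate's same-morning control mean from every spectrum, treating the library likewise. I'll train a radial-kernel support vector machine on untreated versus inhibited library cells, classify my cells individually, and take each tube's majority. The advantage over averaging is unquantified, so I'll compare both on withheld days.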